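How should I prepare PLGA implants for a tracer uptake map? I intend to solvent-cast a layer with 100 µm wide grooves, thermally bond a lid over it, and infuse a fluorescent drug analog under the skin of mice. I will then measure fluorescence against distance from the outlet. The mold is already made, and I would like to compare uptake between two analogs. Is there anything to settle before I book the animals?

Find out whether the grooves survive bonding, since poor delivery could look like poor uptake. In poly(vinyl acetate) with 15% cellulose nanocrystals, cast channels that wide keep only about a quarter to half of their depth once soaked and bonded. Pressing the dried film on its mold between PTFE sheets at 90 °C for an hour preserves them. Whether PLGA has the same problem, or benefits from the same treatment, needs testing.

Cast a film and heat-press half before demolding, using gentle pressure and a temperature your PLGA tolerates. Record the depths, put both halves through identical wetting and bonding steps, and measure three cross-sections from each. If the pressed channels sag too, make them narrower.

A good bench result does not settle what happens in tissue. Some pressed 100 µm channels in that nanocomposite close in rat cortex after passing an air-flow test, which is why 50 µm is the implant width there. I would start with pressed 50 µm channels and confirm tracer delivery in a few mice before booking the rest.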